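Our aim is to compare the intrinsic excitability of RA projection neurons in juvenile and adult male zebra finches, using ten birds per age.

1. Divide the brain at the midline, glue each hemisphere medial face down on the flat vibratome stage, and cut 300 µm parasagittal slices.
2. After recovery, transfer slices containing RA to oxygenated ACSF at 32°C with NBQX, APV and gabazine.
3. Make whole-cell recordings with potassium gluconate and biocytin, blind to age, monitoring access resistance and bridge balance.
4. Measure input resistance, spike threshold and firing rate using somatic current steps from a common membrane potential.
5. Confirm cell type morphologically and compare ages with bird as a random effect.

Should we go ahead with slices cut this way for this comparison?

Slicing removes parts of a neuron, and that can change the very properties being measured. Losing dendrites tends to raise input resistance, while cutting the axon close to the soma can shift spike threshold. My concern is therefore whether this cut would damage juvenile and adult cells unequally.

A growing brain could change the slice angle if the block rested on a curved surface or were trimmed against landmarks that move with age. Here each hemisphere rests on its medial face, and the midline defines the same plane in both groups. Growth may change which slice contains RA, but it should not tilt the blade's path through it.

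The neurons themselves also mature, so I consider whether one age would have more of its arbor outside the slice. RA projection neurons have fairly compact dendrites that spread in several directions, without one long apical trunk that must be aligned with the cut. I expect some trimming at 300 µm in both groups, but see no reason that another plane would make it more even. Heavier myelination can make adult cells harder to see and patch, though that too would apply in any orientation. Access resistance and bridge balance are already monitored, and the biocytin fills should make badly truncated cells apparent.

The inputs from HVC and LMAN change considerably during song learning, and a slice might preserve different amounts of each at the two ages. That would matter for a study of evoked synaptic responses. Here the current is injected at the soma with fast excitation and inhibition blocked, so survival of those pathways should have little bearing on the result. The common temperature and starting potential remove two other sources of apparent age effects, while morphological identification guards against including more interneurons in one group.

I am fairly confident that the slicing geometry gives a fair comparison of intrinsic excitability. Go ahead with the 300 µm parasagittal slices as outlined.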